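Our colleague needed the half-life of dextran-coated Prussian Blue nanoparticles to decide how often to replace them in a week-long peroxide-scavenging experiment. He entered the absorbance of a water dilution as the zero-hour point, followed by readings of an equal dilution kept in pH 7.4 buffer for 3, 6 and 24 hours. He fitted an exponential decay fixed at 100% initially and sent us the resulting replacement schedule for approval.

The schedule probably replaces the particles too often, because the first point was measured in a different medium. On transfer from water to pH 7.4, Prussian Blue gives up roughly a fifth of its peak absorbance almost instantly as the band blue-shifts. Reacidifying restores it, so nothing has been destroyed. His fit treats this step as decay and shortens the half-life. For well-coated particles, the step can exceed a whole day's true loss.

He should start fresh replicates in buffer already at the experimental temperature and measure each within a minute of mixing. With buffer blanks, steady pH and one wavelength near 685 nm, the surviving fraction is f = A(buffer, t) / A(buffer, immediately after mixing). Simply multiplying the water value by 0.8 is unsafe, since the step depends on the formulation.

If ln f falls linearly with time, its slope is −k and the half-life is 0.693/k. He should follow the samples long enough to check that shape before scheduling a week, and remember that absorbance is only a proxy for intact material.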